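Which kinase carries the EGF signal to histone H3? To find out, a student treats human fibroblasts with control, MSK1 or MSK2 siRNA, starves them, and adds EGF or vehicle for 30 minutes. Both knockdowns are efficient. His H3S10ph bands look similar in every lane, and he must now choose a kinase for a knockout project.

**1. Do these data rule out either kinase?**

No. The control cells show no induction, so there was nothing to block. His antibody may be responsible: starved fibroblasts gain detectable serine-10 phosphorylation on K9-dimethylated H3 after EGF, and many H3S10ph antibodies fail on that form.

**2. How should he repeat the measurement?**

He should blot for H3K9me2S10ph, with his original antibody and total H3 in parallel. Beforehand, he must show that the new antibody picks out only the dual modification from a dot blot of unmodified, K9me2, S10ph and K9me2S10ph peptides (0.5 and 1 µg each). For each mark and siRNA, he divides loading-corrected values by their vehicle mean. Mitotic fractions must match, because dividing cells are rich in the dual mark.

**3. What result would justify a choice?**

The expected pattern is a dual-mark rise that persists without MSK1 but vanishes without MSK2, which would favor an MSK2 knockout. Results elsewhere are mixed, however, so he should confirm which mark his cells induce and whether pretreatment with the MSK inhibitor SB747651A (5 µM, two hours) prevents it.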